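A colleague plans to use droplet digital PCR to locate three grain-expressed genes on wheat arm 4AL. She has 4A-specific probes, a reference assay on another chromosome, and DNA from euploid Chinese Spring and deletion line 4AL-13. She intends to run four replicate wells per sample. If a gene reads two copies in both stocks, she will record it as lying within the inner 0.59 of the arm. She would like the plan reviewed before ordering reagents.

Add the rest of the 4AL deletion series, and accept a gene as proximal only if 4AL-13 and all lines broken farther out retain it. Run them together with euploid, nulli-tetrasomic (no 4A) and arm-specific controls. Line 4AL-13 carries sequence from near the tip, probably as a reattached piece too small for banding to show. Replicate wells will just count that real DNA more precisely. Establish which lines are less deleted from their patterns over many markers, because several published distal breakpoints are out of order. If a gene breaks the nested pattern under every ordering, give it a separate bin based on the other lines.

Is this sure to settle each position? She can rely on the warning: repeatable presence in 4AL-13 with absence from an independent line broken clearly more distally makes a proximal call unsafe. That pair cannot tell a fragment from misordered breaks, however, and even the full panel does not completely locate a fragment. She should order reagents for the whole series and compare her placements with a genetic map.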